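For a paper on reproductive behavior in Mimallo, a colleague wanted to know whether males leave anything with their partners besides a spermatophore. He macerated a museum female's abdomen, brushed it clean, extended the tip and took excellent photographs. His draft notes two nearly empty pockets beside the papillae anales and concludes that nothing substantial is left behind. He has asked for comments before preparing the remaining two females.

Images like these are made after cleaning and extension, and extension by itself can eject most of the loose, apparently male-derived setae such pockets may hold. His conclusion therefore does not follow.

He should examine and photograph the remaining macerated females with their terminalia withdrawn, before brushing or flushing. He should then extend them gently, retain each pocket's contents separately, repeat the views, and compare any setae with the male's deciduous ones. How commonly loss occurs is unknown, but the image pairs can expose it. The first female should be reported as undetermined.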